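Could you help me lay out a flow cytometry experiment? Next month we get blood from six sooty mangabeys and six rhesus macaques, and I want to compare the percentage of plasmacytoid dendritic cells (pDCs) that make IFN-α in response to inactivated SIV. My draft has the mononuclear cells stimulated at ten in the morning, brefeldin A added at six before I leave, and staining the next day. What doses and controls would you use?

First, move the brefeldin A to noon for both species. IFN-α induction is already strong at 2 hours, then fades in mangabeys while persisting in macaques. Anything secreted before the block cannot be stained, so your evening addition could make responding mangabey cells look silent.

Isolate and stimulate cells straight after each draw, with matched handling. A few hours' wait may sharply weaken mangabey pDC responses.

Preincubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes, then add inactivated virus at 3 µg/mL. Run unstimulated and microvesicle negative controls, plus 10 µM CL097 as a positive control. Add 10 µg/mL brefeldin A after 2 hours and harvest 18 hours after stimulation. To avoid a night harvest, book a later draw and shift everything together. Score IFN-α among live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

Expect roughly two thirds positive in macaques and two fifths in mangabeys, with wide individual variation. Direct evidence on block timing is thin, so compare 2-, 4- and 8-hour additions on your first draw.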